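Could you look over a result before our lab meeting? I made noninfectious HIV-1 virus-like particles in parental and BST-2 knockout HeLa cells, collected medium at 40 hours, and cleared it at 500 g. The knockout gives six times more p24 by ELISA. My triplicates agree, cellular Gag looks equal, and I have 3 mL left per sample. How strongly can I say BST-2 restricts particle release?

For now, say that supernatant p24 differs sixfold and that this is probably a lower bound for particles. Most of the parental signal could be free antigen, which BST-2 need not hold back, so the particle effect might be nearer 20–40-fold. Neither your triplicates nor your lysates would reveal that. Other labs' experience is mixed, so check with your leftover medium.

1. Keep an input aliquot, then spin 1 mL of each sample at 23,000 g for three hours.
2. Measure the amount of p24 in the input, pellet and supernatant. Make sure they balance, because losing the tiny parental pellet would inflate your answer.
3. Work out f = pellet / input for each line. Your pellet ratio is 6 × f(knockout) / f(parental), so sixfold stands if the fractions match.
4. Blot twofold dilutions of the knockout pellet to find which matches the parental capsid band. Look for differences in uncleaved Gag, which your kit may underdetect.

Present the pellet ratio adjusted for cellular Gag, noting that it assumes similar Gag content per particle.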